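An overnight digest of protein clumped on beads looks excellent if you judge it by how completely its peptides are cut. Yet it identifies fewer proteins than a brief hot protocol, possibly because the enzyme never gets inside the clumps.

Similarly, cells separated by a fine-pored membrane can seem unable to exchange lipid, although unfiltered medium from the donors delivers it. The membrane may hold back large carriers. Both assays may be reporting only what an obstacle lets through.

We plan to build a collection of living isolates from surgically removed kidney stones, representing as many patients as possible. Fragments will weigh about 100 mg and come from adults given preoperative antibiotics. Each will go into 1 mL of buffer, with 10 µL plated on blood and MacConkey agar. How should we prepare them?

Here too the target must leave a solid to be counted, and whatever stays inside will seem absent.

| Case | Target | Probable obstacle |
|---|---|---|
| Digest | Protein | Dense clump |
| Cell exchange | Lipid carrier | Fine pores |
| Stone | Surviving microbes | Coarse fragments |

A membrane can be left out, but a stone has to be broken, and without killing its occupants. Since one colony represents 100 colony-forming units per mL, slightly poorer release of sparse survivors could drop a patient from the collection.

Brief hand grinding misses roughly a quarter of positive stones, on limited evidence, while one short bead beating appears to free more organisms than it kills. Use a reinforced tube with metal beads, and beat once for 15 seconds at about 8,000 rpm. Incubate for 48–72 hours, and identify even single colonies, checking processing blanks before banking them.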